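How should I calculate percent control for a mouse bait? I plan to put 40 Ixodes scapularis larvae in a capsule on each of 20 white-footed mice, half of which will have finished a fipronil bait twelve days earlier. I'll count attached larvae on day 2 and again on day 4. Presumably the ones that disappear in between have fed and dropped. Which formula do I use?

Best answer: Use 100 × (C − T) / C, but make C and T the mean numbers of replete larvae you actually collect per control and baited mouse. The drop in attached counts misses successful feeders in both groups, and it misses a bigger share on baited mice. With partial protection, your figure would run about 10 to 15 percentage points high and could read 100% while ticks still finish feeding. Give each mouse its own water moat, and collect from it twice a day through day 4, carrying on until no live larvae are feeding.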